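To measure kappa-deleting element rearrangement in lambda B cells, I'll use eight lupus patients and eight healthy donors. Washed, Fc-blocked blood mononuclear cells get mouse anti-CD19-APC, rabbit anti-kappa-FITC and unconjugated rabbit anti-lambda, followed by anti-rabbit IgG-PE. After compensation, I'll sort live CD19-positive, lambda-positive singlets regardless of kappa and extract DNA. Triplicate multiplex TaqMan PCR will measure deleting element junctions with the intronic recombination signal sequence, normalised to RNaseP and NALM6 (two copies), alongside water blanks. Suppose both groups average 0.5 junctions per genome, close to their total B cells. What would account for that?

The likeliest explanation is that the sort has collected essentially all B cells. Both light-chain antibodies are rabbit, so anti-rabbit IgG-PE will bind the anti-kappa as well as the anti-lambda. Kappa-only cells become FITC and PE double positive, and a gate that ignores kappa accepts them. Neither Fc blocking nor compensation prevents this.

A few stray kappa cells would barely matter, but they make up roughly 60% of blood B cells and would dominate the sorted sample in both groups. Most true lambda cells have deleted one or both kappa loci, often through the intronic signal sequence, whereas kappa cells carry far fewer such junctions. A pure lambda fraction should therefore read well above total B cells. The value of 0.5 cannot tell us whether lambda cells differ in lupus.

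I'll switch to a directly conjugated anti-lambda, omit the secondary, and confirm distinct kappa and lambda populations in a healthy donor before sorting again, collecting any double-positive cells separately.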